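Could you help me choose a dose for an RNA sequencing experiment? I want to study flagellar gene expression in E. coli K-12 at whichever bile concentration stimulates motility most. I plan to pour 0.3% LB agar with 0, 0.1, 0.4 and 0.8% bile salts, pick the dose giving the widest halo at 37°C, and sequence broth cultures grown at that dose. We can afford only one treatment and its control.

Compare gel firmness at every dose before choosing one. At 37°C, measure how deep identical beads sink into uninoculated plates over a set time. Wherever bile increases sinking, try extra agar to restore the control depth, then run those plates beside the originals and controls.

Bile in your range can soften this agar and enlarge halos. Would the weaker gel be responsible for that enlargement? My guess is partly, with wetting or altered swimming also in the running. Your broth cultures will contain no gel, so shortlist doses that still increase spreading at equal firmness, and sequence one only if growth rates and filming in broth support a swimming change.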